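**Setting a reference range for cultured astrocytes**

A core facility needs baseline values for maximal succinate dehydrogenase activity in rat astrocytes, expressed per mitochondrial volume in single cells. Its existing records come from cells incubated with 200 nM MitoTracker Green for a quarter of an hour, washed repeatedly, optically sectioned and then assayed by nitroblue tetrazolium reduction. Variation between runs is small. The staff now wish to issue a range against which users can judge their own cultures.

Agreement between runs cannot reveal an error shared by every run. Here all the cells received a dye that can reduce the enzyme's maximal rate, however well they are washed and even when an artificial electron carrier is supplied. A range built from these records would probably sit too low, and no established multiplier can restore it.

Begin by assaying dye-free sister cultures alongside stained ones. This gives native capacity and measures the bias locally, which matters because support for the effect is confined to one dose in another cell type. Then rebuild the single-cell range using GFP directed to the mitochondrial matrix, a label with no detected effect on the rate.

1. Transduce attached astrocytes with CellLight Mitochondria-GFP at the supplier's recommended dose, allowing 24 hours in growth medium at 37 °C. Rinse in PBS.
2. Section uniformly fluorescent, non-overlapping cells confocally at 0.5 µm. Deconvolve and threshold the stacks, and take the ratio of mitochondrial to cell volume.
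3. Start the reaction at 22 °C with 0.1 M phosphate buffer, pH 7.4, holding 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide, 5 mM EDTA and 80 mM succinate. About 10 mM succinate suffices for permeabilised cells. In either case, titrate to confirm a plateau.
4. Log calibrated cytoplasmic optical density at 570 nm every 15 seconds while it rises linearly, usually around eight minutes. Remove the slope of a succinate-free control.
5. Verify that optical density is proportional to optical slice thickness. Obtain the formazan rate as (corrected slope per minute)/(26,478 M⁻¹ cm⁻¹ × thickness in cm), and divide by the volume ratio.
6. Before release, confirm that imaged GFP cells and unlabelled cells have matching rates, sampling 20–30 of each.

The issued range must specify its label. GFP volume densities track those from MitoTracker Red closely but run higher, so users cannot interchange them.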